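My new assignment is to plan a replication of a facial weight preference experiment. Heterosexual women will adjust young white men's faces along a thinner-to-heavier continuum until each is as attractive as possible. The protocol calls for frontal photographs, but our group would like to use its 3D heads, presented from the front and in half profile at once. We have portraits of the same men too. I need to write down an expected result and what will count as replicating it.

My first impulse is to copy the photograph value into the prediction, but that could make an ordinary result look like a failed replication. Starting from BMI 22, women slim frontal photographs by slightly more than a unit, while their average for two-view 3D heads stays about where it began. The difference is around 1.4 units. Recruiting online instead of on campus, or building the photographic transform from other men, shifts things only about a tenth as far. My effort belongs on the display.

So I need a photograph arm, predicted from photograph data. For the heads, I would prefer earlier settings from the same sort of heads. Failing that, I'll pencil in the photograph value plus 1.4, provided we use four units either side of BMI 22 and mostly white women aged 18 to 45. That figure belongs to one way of producing 3D faces, so I must measure ours.

Each woman will adjust the same men as portraits and as heads, in randomly ordered blocks. I'll take head minus portrait for every pairing, average within each woman, and then average across women.

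I also need a second slider range with a different centre. An average in the middle of one slider can't tell me whether anyone wanted that weight. If the average travels with the centre, I shouldn't report it as an optimum. And since we are changing both the image type and the number of views, I'll include heads seen only from the front to separate those changes.

In the analysis, I'll compare each format with the starting BMI before combining anything. Otherwise slimming in the portraits could pass for slimming throughout. If the difference is steady, I'll try adding it when we next convert a portrait setting. If there is none, the setting can go across as it is. Saying anything about men met in person would take face-to-face judgments.

I'll register the photograph arm as the replication test and the 3D arm as an extension with its own prediction.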